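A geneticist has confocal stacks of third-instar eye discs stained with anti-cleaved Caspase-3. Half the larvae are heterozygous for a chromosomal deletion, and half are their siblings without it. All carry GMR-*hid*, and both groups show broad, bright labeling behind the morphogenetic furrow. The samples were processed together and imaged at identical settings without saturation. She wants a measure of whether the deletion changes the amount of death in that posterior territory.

Begin with what produces a positive pixel: a cell must be dying, and the antibody must reveal it. In normal eye discs the second condition is doubtful, because Caspase-3 staining can be nearly blank even when an induced control works. A baseline question therefore calls for trying anti-cleaved Dcp-1 on one's own controls, since it reveals death ahead of the furrow in some hands but not others.

Here every disc expresses *hid* behind the furrow. Both sides of the comparison involve strongly induced death, which this antibody is plainly detecting, so the existing stacks will serve.

More dying cells generally cover more pixels, but so does a larger territory. Dividing by territory size gives

labeled fraction = positive posterior pixels ÷ total posterior pixels.

Make maximum projections, outline the eye field behind the furrow and apply one threshold throughout. Calculate one fraction per disc, averaging discs from the same larva, and report the difference between genotypes with a confidence interval. A lower value in deletion carriers supports suppression of *hid*-induced death, measured as labeled area.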